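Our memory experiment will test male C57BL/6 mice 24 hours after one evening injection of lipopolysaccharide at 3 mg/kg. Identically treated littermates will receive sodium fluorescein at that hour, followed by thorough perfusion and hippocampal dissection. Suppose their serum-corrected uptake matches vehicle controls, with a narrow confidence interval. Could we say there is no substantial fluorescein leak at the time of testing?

Dye left in vessels is the usual worry, but your perfusion deals with that.

More interesting is that you would be drawing a negative from one tolerable challenge, which can fall short of an effect that other schedules produce. In these mice, 3 mg/kg may barely open the barrier and 5 mg/kg may kill, whereas 2 mg/kg on two evenings can give survivable leak. Laboratories differ on this, so anyone seeking leak should check locally.

You, however, are asking what this exact treatment does. If it is too weak to open the barrier, that is your answer, and another schedule would no longer describe your memory experiment. Keep the single injection, and report the interval for that tracer, region and time.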